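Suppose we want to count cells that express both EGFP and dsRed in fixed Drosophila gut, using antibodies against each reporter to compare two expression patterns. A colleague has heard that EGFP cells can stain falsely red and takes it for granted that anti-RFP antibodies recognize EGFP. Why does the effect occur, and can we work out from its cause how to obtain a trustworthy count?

Begin with what happens. In fixed mouse cortical cultures, one goat anti-EGFP and rabbit anti-RFP combination makes EGFP-only cells double-positive, while dsRed cells stay red-only. Other combinations leave each population its own color, and fly gut could go either way.

Now trace the signal. Red staining marks wherever the red secondary ends up. If the anti-RFP bound EGFP, it would draw that secondary into green cells. This is the best guess, but your colleague is too certain, because a red secondary that recognized the anti-EGFP antibody would give the same picture.

It follows that observed overlap equals true co-expression plus any false red labeling of green cells. In tissue with EGFP alone, the first term is zero, so any overlap is false. Tissue with dsRed alone cannot reveal that error.

Stain both kinds of gut with the full set and image at the experimental settings. If the EGFP-only gut turns red, change combinations and recheck the entire set, as replacing the anti-RFP could miss the culprit. Compare the two patterns once each control shows only its own reporter.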